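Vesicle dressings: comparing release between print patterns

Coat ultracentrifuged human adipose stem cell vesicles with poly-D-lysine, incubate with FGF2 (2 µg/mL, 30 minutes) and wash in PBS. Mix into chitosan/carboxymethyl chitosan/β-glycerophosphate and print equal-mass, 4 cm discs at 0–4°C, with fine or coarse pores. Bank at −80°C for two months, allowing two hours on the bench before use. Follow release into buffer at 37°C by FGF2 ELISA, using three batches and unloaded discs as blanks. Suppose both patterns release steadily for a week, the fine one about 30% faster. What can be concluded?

The discs share a formulation, mass and storage history, so the question is whether any shared error acts unequally on the two patterns. Freezing and thawing can alter the gel and damage vesicles, and fine strands could slump more on the bench. However, both patterns freeze and thaw for the same periods, and slumping would tend to close fine pores and narrow the gap. Storage could shift absolute rates, but it is unlikely to create this ranking.

The ELISA also differs from its calibration, since the standards are free FGF2, whereas released protein may be partly masked by vesicles or polymer and will decay at 37°C. Unloaded blanks correct only background. Nevertheless, with the same chemistry, buffer volume and sampling times, these losses should remove a similar fraction from both. Explaining the result would require about 30% better recovery from one pattern, with no evident cause. By contrast, greater exposed surface and shorter diffusion paths readily explain faster release from a finer print.

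The supported conclusion is that, after this storage, both dressings release detectable FGF2 steadily for a week, with the fine pattern about 30% faster, most likely because of its geometry. The assay does not establish whether that FGF2 remains active or attached to intact vesicles.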